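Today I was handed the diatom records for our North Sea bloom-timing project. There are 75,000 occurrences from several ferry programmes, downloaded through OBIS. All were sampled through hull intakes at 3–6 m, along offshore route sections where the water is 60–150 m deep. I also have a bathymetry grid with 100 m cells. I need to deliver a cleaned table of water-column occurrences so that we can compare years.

Ordinarily I would delete anything deeper than its seafloor pixel, and the weakness of that rule is that it can throw away sound samples taken near the bottom. In aggregated shelf data, something like half of the records with depth may go, leaving few benthic ones, while a broad contour test barely removes any. With such data I would report the two tests individually and preserve the pixel failures.

Does that concern apply to mine? They are aggregated, and they are from the shelf. However, the deepest intake is at 6 m and the shallowest water is 60 m, so every sample has over 50 m of clearance. Tides and modest position or grid errors will not put these diatoms underground. A failure would point to a real mistake in the entry.

I'll use the ordinary filter, then. I'll make both depths positive downward, remove rows exceeding their pixel depth, and treat the remainder as planktonic. Reports of this filter's cost are inconsistent, so I'll read the rejection count before sending the table.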